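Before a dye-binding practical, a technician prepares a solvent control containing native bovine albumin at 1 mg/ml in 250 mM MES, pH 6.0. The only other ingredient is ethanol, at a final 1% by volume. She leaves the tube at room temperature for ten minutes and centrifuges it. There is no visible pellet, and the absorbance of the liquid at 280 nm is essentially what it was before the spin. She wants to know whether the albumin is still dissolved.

**1. How do readings like these arise?**

Aromatic residues in albumin absorb at 280 nm, so the signal follows protein concentration. A bench centrifuge removes precipitated material and leaves dissolved molecules in place. A clear solution therefore reads the same before and after spinning.

**2. When would albumin's familiar solubility be a misleading guide?**

It misleads during SP3 cleanup, where detergent-denatured protein meets carboxylate magnetic beads in about 50% ethanol or more. Under those conditions, expect upwards of nine tenths to be captured, even from pH 6.0 MES containing SDS and Triton X-100. Solvent-driven aggregation probably outweighs the repulsion between negative charges, so there is no need to raise the pH.

**3. Does that concern apply to this tube, and what should she do?**

It does not, because her albumin is folded and the ethanol is only 1%, far too little to drive aggregation. She should accept that the protein is dissolved. She can calculate the soluble fraction as usual, dividing the blank-corrected absorbance after spinning by that before, and continue with the practical.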